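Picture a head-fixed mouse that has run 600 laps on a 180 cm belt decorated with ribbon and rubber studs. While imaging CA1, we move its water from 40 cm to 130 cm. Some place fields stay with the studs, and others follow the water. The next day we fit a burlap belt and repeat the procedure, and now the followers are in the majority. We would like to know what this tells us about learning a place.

These counts come from comparing each reliable field's peak over about 100 laps before the move and 100 after. Call the change Δ and take d = min(|Δ|, 180 − |Δ|). With a 15 cm tolerance, shifts up to 15 cm are space-referenced, those of at least 75 cm are goal-referenced, and the rest are intermediate.

You will be tempted to credit novelty for the extra followers. But burlap will stop being new, and it will always have been second. CA1 can hold on to a goal bias in a second environment even after equivalent practice.

So give the mouse 600 laps on burlap with a fixed reward, and test again. If the fractions return toward the ribbon baseline, you have support for novelty. If they stay put, you have support for history. Start half your mice on burlap, and retest some that never change belts, because reward moves may themselves teach something.

Will you see persistence? Find out on your own rig. The evidence comes from a single tactile-belt preparation, and in other labs' virtual reality, spatial coding can hold up well. We do not know why.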